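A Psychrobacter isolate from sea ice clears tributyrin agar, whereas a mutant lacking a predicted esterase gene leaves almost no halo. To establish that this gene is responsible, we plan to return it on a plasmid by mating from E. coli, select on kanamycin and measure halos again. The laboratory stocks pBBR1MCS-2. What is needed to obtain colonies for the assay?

Each colony descends from a cell that passed three successive hurdles:

Expected transconjugants = N × d × s × m.

Here N counts recipients, d is the probability of delivery, s is the probability that delivered DNA escapes restriction, and m is the probability that the surviving plasmid is maintained and confers resistance.

Better mating raises d. If the plasmid cannot replicate, however, m is zero and so is the product. That can happen with pBBR1MCS-2 in Psychrobacter, despite its wide range elsewhere. Adding the replication gene, promoter and origin of a native Psychrobacter plasmid addresses m directly. A shuttle with this module is therefore the default unless another vector is already proven in the isolate.

We cannot assume that m is zero, because laboratories report different outcomes and plain pBBR1 permits complementation in at least one strain. So mate the empty backbone, with and without the module, into the esterase mutant and compare transconjugants per recipient. Since transfer functions and marker are shared, success with only the shuttle points to replication. Recover intact plasmid, check retention over the halo assay's duration, and then insert the gene.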